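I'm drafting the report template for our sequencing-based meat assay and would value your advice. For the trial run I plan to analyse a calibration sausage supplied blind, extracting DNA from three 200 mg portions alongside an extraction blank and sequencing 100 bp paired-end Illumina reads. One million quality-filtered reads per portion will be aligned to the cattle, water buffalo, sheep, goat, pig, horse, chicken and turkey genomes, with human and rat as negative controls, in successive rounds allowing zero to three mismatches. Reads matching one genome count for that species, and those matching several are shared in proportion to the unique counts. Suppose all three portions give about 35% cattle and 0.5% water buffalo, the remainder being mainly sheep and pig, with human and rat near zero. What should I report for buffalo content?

Let's put the two numbers side by side: 0.5% buffalo is about 1.4% of the cattle signal. So we only need roughly one cattle read in seventy to end up credited to buffalo.

Could that happen? The two genomes differ by only a few percent, so a 100 bp read often separates them by just one to three bases. A read that matches both equally is shared, which alone would not invent a species. But if our animal carries a variant, the read has an error, or the cattle assembly lacks that region or repeat copy, it can match buffalo in an earlier round, or match only buffalo. We then count it as unique, and the proportional sharing awards buffalo additional ambiguous reads. Sheep can contribute a little too. Leakage of around a percent between such close relatives is entirely plausible, and that is all we need.

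Would our controls reveal it? Human and rat are too distant to attract these reads, and the blank contains no cattle DNA to misassign. Three portions would repeat the same bias, so their agreement only shows that it is systematic. A real trace of buffalo remains possible, but we would expect a signal like this without any.

So we shouldn't report 0.5% buffalo as an ingredient. The likeliest reading is misassigned cattle DNA, and I would write: "Water buffalo: not confirmed. Low-level signal (0.5% of assigned reads) consistent with cross-assignment from cattle; a trace cannot be excluded." For the template, we should run authenticated buffalo-free beef, ideally from several animals and mixed with sheep and pig, through the same pipeline. We can then set a reporting threshold that scales with cattle content and check it with buffalo spikes. If this sample needs a definite answer, we can use buffalo-specific PCR or diagnostic mitochondrial sites.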